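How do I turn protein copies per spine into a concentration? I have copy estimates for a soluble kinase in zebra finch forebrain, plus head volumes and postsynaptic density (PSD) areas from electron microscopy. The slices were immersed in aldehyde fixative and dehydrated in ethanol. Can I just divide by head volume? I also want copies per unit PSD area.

Spine heads can lose almost half their volume during such processing while PSDs stay the same size, so simple division could nearly double your concentration. Provisionally multiply head volume by 1.81 (diameter by 1.22), and keep PSD areas as measured.

These are mouse cortex values and the evidence is mixed, so check them against high-pressure-frozen tissue from the same birds. Find the multiplier k that best matches fixed head cross-sectional areas to frozen ones by χ², then multiply volumes by k^1.5. Give PSDs their own comparison, since one shared factor could distort them.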